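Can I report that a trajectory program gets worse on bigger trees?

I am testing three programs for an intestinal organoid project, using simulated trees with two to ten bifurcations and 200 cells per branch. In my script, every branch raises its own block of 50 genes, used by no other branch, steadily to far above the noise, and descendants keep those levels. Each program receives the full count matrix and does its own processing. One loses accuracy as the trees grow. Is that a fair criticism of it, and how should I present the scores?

Yes, it is fair, and an ordinary plot of accuracy against bifurcation count is the right presentation.

The time to doubt such a curve is when the simulator lets new branches wander back towards earlier ones, as Splatter's paths mode can. Bigger trees then contain more places where unrelated segments nearly touch, and programs are marked wrong for following what is in the data.

Your private gene blocks rule that out. Every branch moves in a fresh direction and keeps what its ancestors gained. Two segments that do not meet therefore differ by at least one whole block of strongly raised genes, however large the tree becomes. If a program squeezes them together during its own dimensionality reduction, that counts as part of its performance. You have also fixed the cells per branch, so larger trees are sampled just as densely.

Go ahead as follows.

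1. Generate several independent trees at every size, and give the same matrices to all three programs. Keep all sizes in the comparison.
2. Use each program's recommended settings, including any advice to retain more dimensions for more branches, and record them.
3. Compare inferred and true branch labels using normalized mutual information. It penalizes both splitting one branch and merging several.
4. Take the cells on the longest true route from root to tip. Count pairs placed in the correct order, C, and in the reverse order, D, and report gamma = (C − D)/(C + D). Staying on one route matters because cells on parallel branches have no comparable order.
5. Plot both scores against the number of bifurcations, showing the spread across replicates.

You can then say that this program, with those settings, loses accuracy as cleanly separated trees become more branched. Describe your generator alongside the claim, since real organoids will be less tidy.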